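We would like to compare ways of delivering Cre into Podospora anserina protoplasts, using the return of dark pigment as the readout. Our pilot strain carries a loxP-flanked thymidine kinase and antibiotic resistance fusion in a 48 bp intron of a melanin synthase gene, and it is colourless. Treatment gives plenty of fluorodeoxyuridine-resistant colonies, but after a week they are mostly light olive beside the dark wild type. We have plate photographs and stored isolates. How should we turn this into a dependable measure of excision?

Colonies like these can arise when excision succeeds but the repaired gene works poorly. Cre leaves a 34 bp loxP plus any cloning bases outside the sites. In a short intron, that scar can make colour late and weak even with all splice signals retained. A hairpin may disturb splicing, although this is untested. Counting only fully dark colonies would underestimate excision, so genotype your stored isolates as in step 4 and rebuild the reporter.

1. Move the insertion to about 7 bp upstream of a well-supported start codon, with arms that delete nothing. This is the key change. The cassette cuts the coding sequence off from its promoter, but the eventual scar can be almost harmless.
2. Arrange the loxP sites as direct repeats around the marker. Write down the expected excision product, remove unnecessary cloning sequence, and pick an orientation that creates no start codon.
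3. Purify a correctly targeted transformant and make sure it is colourless. Treat protoplasts with Cre and plate on fluorodeoxyuridine. About 60 µg/L final concentration is a starting point from Fusarium, so titrate it for your species. Plate a sample without Cre to measure background resistance.
4. Run PCR with a primer on each side of the site and a third within the cassette, placed so that all three alleles give different sizes. Clean excision gives the wild-type length plus the scar. An exactly wild-type band points to leftover wild-type nuclei. Excised and cassette bands together suggest mixed nuclei, so purify those isolates again.
5. Grow several confirmed excisants, the disrupted parent and the wild type from equal inocula. Record when pigment appears and how dark it becomes, then fix your scoring day and threshold.

The evidence is narrow and visual, and other groups' results are mixed. Your gene may be sensitive upstream too, so let step 5 decide whether colour is a trustworthy readout.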